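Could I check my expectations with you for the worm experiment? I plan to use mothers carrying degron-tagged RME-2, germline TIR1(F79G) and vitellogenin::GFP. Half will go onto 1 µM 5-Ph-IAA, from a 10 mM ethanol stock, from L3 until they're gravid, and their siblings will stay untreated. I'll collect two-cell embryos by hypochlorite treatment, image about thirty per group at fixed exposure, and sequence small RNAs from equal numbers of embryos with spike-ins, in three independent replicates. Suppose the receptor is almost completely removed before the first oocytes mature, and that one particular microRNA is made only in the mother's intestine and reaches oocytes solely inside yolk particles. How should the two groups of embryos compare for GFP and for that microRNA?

The step I would examine most closely is the hypochlorite treatment, which was developed for normal embryos and relies on an intact eggshell. Mothers lacking RME-2 ovulate poorly and produce fewer, less viable embryos, so some may be damaged or lost in bleach. That could reduce your yield and favour the least depleted embryos. To erase the difference, though, the survivors would need nearly normal yolk, which is unlikely if the receptor is almost gone before the first oocytes mature. Yolk-poor embryos can still form shells and cleave. Keep the bleaching brief and pick intact two-cell embryos, so that leakage is not mistaken for failed delivery.

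Yolk will also accumulate in the treated mothers' body cavities, and carryover could restore some microRNA signal. Bleaching and thorough washing should remove nearly all of this external material.

Your untreated siblings should be a sound reference, because TIR1(F79G) causes little degradation without its ligand, and the treatment adds only 0.01% ethanol.

I would therefore expect treated embryos to have much less GFP, probably approaching background, and much less of that microRNA per embryo after spike-in normalisation. The intestine can keep making both, but their route into oocytes depends on RME-2, and two-cell embryos will not make up the loss. The two signals should fall roughly together, although residual uptake and different detection floors mean that the fold changes need not match. Set up extra treated mothers to obtain enough embryos.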